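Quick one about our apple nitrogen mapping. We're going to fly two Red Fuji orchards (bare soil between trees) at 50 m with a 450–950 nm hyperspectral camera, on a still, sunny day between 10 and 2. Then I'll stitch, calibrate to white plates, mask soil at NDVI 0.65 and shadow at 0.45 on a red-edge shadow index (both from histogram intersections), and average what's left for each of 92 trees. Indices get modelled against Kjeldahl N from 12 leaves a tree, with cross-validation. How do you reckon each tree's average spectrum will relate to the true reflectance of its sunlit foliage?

With hard thresholds, the pixels to think about are those at crown edges and gaps, where leaf, soil and shade mix. For them to distort a tree's average, they'd need to be both numerous and quite different from sunlit leaves.

Bare soil usually has an NDVI of roughly 0.1–0.3, against about 0.8–0.9 for healthy apple foliage, so 0.65 sits comfortably between them, and you have no green ground cover to confuse things. At 50 m, your pixels should be a few centimetres across, giving thousands per crown. A borderline pixel might pass with about a quarter soil in it, but if, as a rough illustration, a tenth of the retained pixels averaged 10–15% soil, that's only 1–2% soil in the tree's spectrum. Even leaves fairly short of nitrogen should normally clear the cutoff.

The shadow boundary is less sharp, so you'll keep a few partly shaded pixels and lose a few dim sunlit ones. Those nudge the mean in opposite directions and mostly affect brightness, which ratio indices largely cancel. Taking the thresholds from your own histograms, in still, sunny conditions around midday, also suits them to the scene.

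I'd expect each tree's average to be a close representation of its sunlit foliage reflectance, with low red, a steep red edge and a high near-infrared plateau. Go ahead and use those spectra for the indices and the cross-validated Kjeldahl models.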